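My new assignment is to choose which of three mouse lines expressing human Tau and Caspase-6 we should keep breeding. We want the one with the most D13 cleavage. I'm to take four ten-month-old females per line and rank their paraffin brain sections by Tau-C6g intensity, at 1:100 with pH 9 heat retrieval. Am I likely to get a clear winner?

Ranking by darkness treats all bound antibody as product. But a slide adds together everything the antibody recognises, so the darkest specimen needn't contain the most of what I want.

I expect all three lines to stain, because with this method Tau-C6g labels even wild-type brain, which lacks its epitope. Any winner might just be richest in an unidentified cross-reacting target, and we could discard our best line.

As sections can't prove cleavage, I'll compare frozen samples on a denaturing western, at 20 µg per lane. The positive control will be 200 ng of recombinant human Tau exposed to 330 ng of active Caspase-6 for one and four hours at 37°C. Only Tau-sized bands absent from wild-type brain and undigested Tau will enter the ranking. Tau-C6g can miss cleaved brain Tau, so a line with no band stays unclassified, and I won't drop it on that evidence.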